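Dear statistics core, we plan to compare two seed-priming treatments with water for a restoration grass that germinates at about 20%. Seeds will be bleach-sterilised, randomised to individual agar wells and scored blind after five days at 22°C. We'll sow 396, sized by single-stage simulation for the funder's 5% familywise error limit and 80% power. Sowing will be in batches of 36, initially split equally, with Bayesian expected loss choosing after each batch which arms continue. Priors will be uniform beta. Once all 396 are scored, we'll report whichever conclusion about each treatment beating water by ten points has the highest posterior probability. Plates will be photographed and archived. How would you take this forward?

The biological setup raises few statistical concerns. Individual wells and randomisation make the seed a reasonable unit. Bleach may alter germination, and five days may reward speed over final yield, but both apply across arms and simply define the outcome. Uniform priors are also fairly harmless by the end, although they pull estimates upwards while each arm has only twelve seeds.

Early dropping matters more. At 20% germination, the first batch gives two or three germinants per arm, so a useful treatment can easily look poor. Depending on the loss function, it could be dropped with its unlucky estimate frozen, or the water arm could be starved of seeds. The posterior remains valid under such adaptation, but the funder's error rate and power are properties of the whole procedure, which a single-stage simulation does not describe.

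Could dropping also create false positives, even with the total and final rule fixed? Suppose neither treatment does anything. With 132 seeds per arm, a difference has a standard error of about five points, so chance seldom clears your ten-point margin. That protection depends on later seeds diluting early luck. Expected loss, however, sends seeds where they might change the decision, so an arm can stop because it looks convincingly good as well as convincingly bad. A useless treatment that starts with six germinants out of twelve could be left at that estimate and still be named in the final report. Water stopped after a poor start would flatter both treatments. Extra seeds in the other arms cannot correct either frozen estimate, so familywise error could well exceed 5%, with the greatest risk from the earliest looks.

Before sowing, I would simulate the actual dropping procedure with all three arms at 20% and the total held at 396. Enlarge the equally split first stage by 36 seeds at a time until familywise error is at most 5%, then confirm that rate and 80% power on fresh runs of about 5,000 trials. Allow dropping only after that first stage.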